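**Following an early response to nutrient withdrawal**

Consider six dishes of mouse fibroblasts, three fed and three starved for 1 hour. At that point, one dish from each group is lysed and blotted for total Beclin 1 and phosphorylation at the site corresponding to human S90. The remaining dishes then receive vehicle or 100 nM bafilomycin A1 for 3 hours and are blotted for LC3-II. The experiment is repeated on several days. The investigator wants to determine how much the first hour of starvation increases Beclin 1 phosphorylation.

The order of sampling decides the analysis. Cells exposed to bafilomycin before lysis can gain S90 phosphorylation despite ample nutrients, apparently through oxidative stress, and they then make a misleading baseline. Here, both phosphorylation samples were collected before any inhibitor was added, so it cannot have affected them.

The standard calculation therefore applies. Normalize each phospho signal to total Beclin 1, take the starved-to-fed ratio for each day, and summarize those ratios. The result measures the response to the first hour of starvation and requires no adjustment.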